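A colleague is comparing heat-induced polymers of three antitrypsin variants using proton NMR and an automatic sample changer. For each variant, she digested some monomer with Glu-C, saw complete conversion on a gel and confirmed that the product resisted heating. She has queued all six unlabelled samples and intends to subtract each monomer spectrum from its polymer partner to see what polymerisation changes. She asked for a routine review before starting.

Pairing by variant is sound, but the three monomers should be remade with chymotrypsin. Her checks demonstrate cleavage and stabilisation without showing that the inserted strand is complete. After Glu-C cuts at P5–P4, it is four residues shorter than after canonical P1–P1′ cleavage. Methyl lines from the foot of sheet A consequently move by up to around 0.3 ppm. Subtraction would leave residuals in every pair, suggesting a shared polymer signature.

She should pilot each digest at about 1:1.5 moles of bovine chymotrypsin to antitrypsin, overnight at 37 °C, and then inhibit the protease. Anion exchange with a 0–1 M NaCl gradient in 20 mM Tris, pH 8.0, followed by SDS-PAGE, lets her select free cleaved protein. Losing much of the input as covalent complex is normal and worth the cost.

The existing samples make useful controls. With buffer and temperature matched, she should inspect valines 145, 173, 311 and 321. Any residual that disappears on switching to the chymotrypsin reference came from the shortened strand. So few signals support only a limited structural claim.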